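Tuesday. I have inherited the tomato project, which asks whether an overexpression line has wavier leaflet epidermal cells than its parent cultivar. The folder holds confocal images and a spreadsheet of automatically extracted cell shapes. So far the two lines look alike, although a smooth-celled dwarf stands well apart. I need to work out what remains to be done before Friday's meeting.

The tempting first move is a t-test on circularity. But if segmentation dropped the biggest, waviest cells, the spreadsheet has already lost my phenotype. The dwarf only proves that I can see reduced lobing. I don't know whether tomato suffers this loss, so I'll check. With labels hidden, I'll trace every whole, focused cell touching each image's diagonal and see whether the program skipped the wavier ones. If it did, or our plant-level effect estimates disagree, my tracings take precedence. I'll say "unchanged" only if their confidence interval rules out a meaningful difference.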